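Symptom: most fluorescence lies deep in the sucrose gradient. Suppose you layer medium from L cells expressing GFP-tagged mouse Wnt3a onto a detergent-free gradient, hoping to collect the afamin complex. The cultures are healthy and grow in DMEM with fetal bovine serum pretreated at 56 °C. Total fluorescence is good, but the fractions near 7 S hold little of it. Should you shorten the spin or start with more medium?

This profile arises when cells secrete Wnt3a into medium that is short of functional afamin, as it is when the serum has been preheated. The 7 S complex diminishes and high-molecular-weight assemblies increase slightly. Those assemblies account for about half the signal even with unheated serum, so they dominate once the complex falls. A shorter spin only moves the bands, and a larger load keeps the same poor proportion.

To correct it:

1. Set up fresh cultures with serum that has never been heat-treated. Alternatively, titrate purified human afamin into the medium while the cells are growing.
2. Repeat the gradient with the same settings, and include a tube of medium from nonexpressing cells.
3. Subtract that background fraction by fraction, then divide the fluorescence around 7 S by the total. With unheated serum, the complex makes up roughly a third of the signal in the medium.

A substantial fast band will remain. It contains Wnt3a that can still signal, so accept it as normal and collect your complex from the 7 S fractions.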